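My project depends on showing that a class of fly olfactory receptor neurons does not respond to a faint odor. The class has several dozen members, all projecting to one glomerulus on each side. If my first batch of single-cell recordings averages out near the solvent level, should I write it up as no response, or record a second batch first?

Neither choice would establish silence. More cells would tighten your confidence interval, but the result would remain an upper bound. Where this many similar axons converge, calcium imaging of their terminals can expose responses missed in averaged recordings, likely because it combines many axons at once. Direct evidence is sparse, so find out what happens with your odor.

Use a specific driver to put GCaMP6f in those neurons. After head surgery, capture the left and right glomeruli in one two-photon plane, at 11 Hz and 925 nm. Step from weak to strong concentrations with solvent trials in between, giving three 500 ms pulses per stimulus at 45 s intervals. Average ΔF/F over both entire glomeruli and the three repeats. Accept a response if it beats solvent and grows with dose. Postsynaptic recordings at the faint dilution are a useful confirmation, or an alternative if you lack the microscope.

Spend your next sessions on that second readout. Drop the claim if it shows a response, and otherwise report "not detected" by either method, with intervals.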